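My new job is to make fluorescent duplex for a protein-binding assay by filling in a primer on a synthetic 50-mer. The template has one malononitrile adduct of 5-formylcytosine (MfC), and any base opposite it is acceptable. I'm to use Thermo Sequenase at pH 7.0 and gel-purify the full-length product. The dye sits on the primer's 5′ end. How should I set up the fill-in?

A dye can hinder a polymerase, but this one is at the far end of the primer from where synthesis happens.

More to the point, every molecule I want must pass through a fork, where the enzyme picks one of two building blocks. Being picked easily doesn't mean being extended easily. If one branch is sluggish, the proportions in the tube will govern how much finished material I collect.

My fork is A or G opposite MfC. Since the adduct reads as T in conversion sequencing, my instinct would be to top up dATP. Borrowing KlenTaq's preference, a fourfold excess over dGTP would give about 85% A, equal amounts about 60%, and the reverse excess about 30%. Those are insertion estimates, so I can't turn them into yields. Still, following my instinct would leave more of my expensive primer in short products that I'd discard with the gel.

The reason is specific to this system: Thermo Sequenase at pH 7.0 pauses after putting A opposite MfC. As the assay accepts either partner, I'll steer it to G with 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP. My pilot will contain 3 pmol primer, 4 pmol template and 2 U enzyme in 10 µL, held at 60 °C for two hours because insertion at the adduct is slow. If a strong stalled band persists, I'll reduce dATP relative to dGTP, watching for fresh stops at template T positions. Then I'll scale up whichever ratio gives the most full-length strand.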